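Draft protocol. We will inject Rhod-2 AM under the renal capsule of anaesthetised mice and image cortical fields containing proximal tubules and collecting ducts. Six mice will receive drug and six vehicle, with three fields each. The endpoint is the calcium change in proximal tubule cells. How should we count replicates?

Comments. A probe applied from the surface can miss less accessible cells, making them look silent, and replication cannot repair that. This route leaves collecting ducts nearly unlabelled even with an export inhibitor, probably through restricted access. Studying them takes micropuncture, along with controls for their spontaneous, roughly threefold peaks.

Your ducts may well stay dark, but they contribute nothing to the endpoint. Proximal tubules load by this route, so the analysis is unaffected.

1. Keep the subcapsular injection.
2. Calculate each proximal cell's background-subtracted fluorescence relative to baseline.
3. Average the changes across cells and fields within each animal.
4. Compare drug with vehicle, counting six mice per group as the replicates.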